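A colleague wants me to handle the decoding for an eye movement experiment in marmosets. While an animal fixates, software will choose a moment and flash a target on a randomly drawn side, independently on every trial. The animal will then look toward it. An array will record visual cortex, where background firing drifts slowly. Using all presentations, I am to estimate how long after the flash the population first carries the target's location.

Left versus right, drifting activity and a decoding onset together remind me of the trouble with free choices. When trials are lined up on an action the subject initiates, states required for that action get collected at time zero. A slowly relaxing signal can then separate the classes well beforehand, even if it can't forecast the choice.

So what sets zero here, and what sets the label? The software sets both. My label is the target's side, whichever way the animal looks, and I'm keeping every presentation. Background firing before the flash therefore has the same distribution for both labels, however long its memory. A dependable difference afterward is a consequence of the target, and that response is exactly what I'm asked to time.

I have no forecasting claim to test, so I don't need windows sampled across the session or a simulated gate. I'll bin spikes relative to the flash, decode side on held-out trials, and use label permutations with a correction across bins. The first reliably decodable bin goes into the report as the latency of detectable location information.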